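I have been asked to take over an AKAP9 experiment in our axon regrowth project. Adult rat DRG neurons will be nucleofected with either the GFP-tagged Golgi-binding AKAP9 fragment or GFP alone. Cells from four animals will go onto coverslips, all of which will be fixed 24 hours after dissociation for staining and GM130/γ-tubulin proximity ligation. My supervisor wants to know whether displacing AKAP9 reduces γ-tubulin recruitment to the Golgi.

My first thought is whether the cells will stay healthy for as long as I need them. This fragment causes trouble in regrowth movies lasting several days, when falling viability makes dying neurons look like neurons that cannot initiate. For such movies I would use marked CRISPR knockout.

Here, though, everything is fixed at 24 hours, which is within the fragment's useful period. Survival on later days cannot affect my measurement. The fragment also addresses the Golgi pool, which is what I am being asked about, whereas knockout removes the protein throughout the cell and cannot be assumed to have depleted it this early. I will go ahead as planned.

I will stain some coverslips for AKAP9 and GM130 to confirm displacement, and run proximity ligation on the others. Controls must be fixed at the same time, since γ-tubulin recruitment is transient. With the labels hidden, I will count puncta in intact GFP-positive neurons, average them per rat, and compare the conditions within animals. Fewer puncta with the fragment would support a role for Golgi-bound AKAP9 in recruitment.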